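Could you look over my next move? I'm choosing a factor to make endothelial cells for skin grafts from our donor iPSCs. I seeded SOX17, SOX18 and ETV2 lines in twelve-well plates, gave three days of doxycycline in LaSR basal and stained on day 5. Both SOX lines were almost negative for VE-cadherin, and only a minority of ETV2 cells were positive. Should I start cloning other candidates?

First repeat the induction with and without day 2 replating, in each of LaSR basal, mTeSR and plain DMEM/F12. To replate, use Accutase and seed about 18,000 cells/cm² onto laminin-511 fragment with 5 µM Y-27632, keeping doxycycline on.

Your single setup may be hiding good factors. Sparse passaging can turn nearly half of SOX17 cells VE-cadherin-positive without growth factors, while plain DMEM/F12 can bring unpassaged ETV2 cultures close to complete conversion. Replating is little tested beyond one SOX17 line, so judge SOX18 by its paired wells. Postpone cloning until then.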